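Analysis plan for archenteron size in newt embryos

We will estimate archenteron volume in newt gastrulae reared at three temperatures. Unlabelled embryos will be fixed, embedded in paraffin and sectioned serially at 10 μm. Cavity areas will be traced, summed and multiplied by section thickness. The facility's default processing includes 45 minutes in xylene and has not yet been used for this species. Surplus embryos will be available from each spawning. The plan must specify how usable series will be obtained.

Before any study embryo is embedded, we will compare 12–16 hours of xylene with the default 45 minutes. Volume estimates need nearly complete series, and brief clearing, though customary as a guard against brittleness, is not always the better choice. Laboratory experience favours overnight clearing for yolk-rich early Xenopus embryos. Newts are outside that experience, so our own material will determine the schedule.

One batch of surplus embryos will spend an hour in absolute ethanol and an hour in absolute isopropanol. Several will then be allocated to each clearing time, in pure xylene at room temperature. All will receive an hour of paraffin at 65°C and be cut identically. An observer unaware of allocation will record intact sections per embryo.

We will select overnight clearing if it yields more intact sections, and retain the default if it performs as well or better. If neither gives usable series, we will review dehydration and infiltration. The selected schedule will then be applied to all three temperature groups before any cavity is traced.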